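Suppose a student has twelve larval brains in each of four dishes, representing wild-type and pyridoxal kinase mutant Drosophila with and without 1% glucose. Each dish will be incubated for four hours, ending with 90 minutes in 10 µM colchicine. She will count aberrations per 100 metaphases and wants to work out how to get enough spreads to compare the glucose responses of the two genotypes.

Scorable spreads accumulate when colchicine dismantles spindles. If a fraction r of N mitotic cells resists, N(1 − r) lose their spindles. Controls give nearly N, but glucose-treated mutants give only about 0.6N under identical handling. A useful additive must lower r without altering breakage. Pyridoxal phosphate lowers both and therefore fails. Tyrosine roughly halves r, giving about 0.8N, with no detectable change in breakage. Hence she should include 1.7 mM tyrosine in every dish throughout. Because evidence for unchanged breakage is slim, she should also score glucose-treated mutants without it.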